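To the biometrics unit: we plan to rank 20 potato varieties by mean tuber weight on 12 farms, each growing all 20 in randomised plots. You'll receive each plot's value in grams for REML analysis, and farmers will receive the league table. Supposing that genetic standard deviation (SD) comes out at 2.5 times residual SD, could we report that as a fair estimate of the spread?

Rich and poor farms needn't worry you, since each grows every variety and we fit a farm effect.

A ranking exercise with wide gaps and few replicates does catch our attention. When only placings are analysed, distance must be inferred from upsets, so habitual winners and losers get huge variances and negligible weight. Two-stage estimates of genetic SD then tend to be low from a ratio of about two, and may need over 100 replicates instead of about 30.

That requires the sizes of the differences to have been discarded, and you are sending grams. A potato that wins on all 12 farms still has a measured margin, and counts as fully as any other. We'll fit the ordinary mixed model, and you can report 2.5 with its usual confidence interval.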